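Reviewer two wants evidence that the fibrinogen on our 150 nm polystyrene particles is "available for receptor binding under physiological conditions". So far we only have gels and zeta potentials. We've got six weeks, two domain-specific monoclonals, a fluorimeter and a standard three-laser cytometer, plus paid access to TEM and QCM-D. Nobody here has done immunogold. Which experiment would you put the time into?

I'd put the time into antibody binding by flow cytometry, measured in plasma. Choose the monoclonal whose epitope lies closest to the receptor site, label it directly, and use the second for comparison.

Free fibrinogen will soak up antibody, so titrate it against coated particles in buffer, then in 10%, 50% and near-neat defibrinated plasma or serum. Include albumin-coated particles, an isotype control, unlabelled antibody competition and medium without particles. Single 150 nm particles are marginal on a standard cytometer, so trigger on fluorescence if they're dyed, or measure swarms (many particles per event) at a fixed concentration. If week one gives no clean signal, pellet, wash and use the fluorimeter.

Even depleted plasma can cut labelling sharply, probably because loosely bound proteins screen epitopes, so check that you could detect a twentieth of your buffer signal. If it drops, measure residual free fibrinogen, stain washed, plasma-exposed particles in buffer to check epitope retention, and read prestained particles in plasma to check optical interference.

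Antibodies only establish epitope exposure, so book a few QCM-D sessions around week four. Flow particles in the depleted medium over the immobilised receptor, such as Mac-1 with its required divalent cations, against medium-only and blocked-receptor controls. If the reviewer's emphasis is the receptor itself and you have suitable cells, blockable cell binding is a good substitute.

I'd skip immunogold, since learning it could consume all six weeks and it reports on washed, dried particles.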